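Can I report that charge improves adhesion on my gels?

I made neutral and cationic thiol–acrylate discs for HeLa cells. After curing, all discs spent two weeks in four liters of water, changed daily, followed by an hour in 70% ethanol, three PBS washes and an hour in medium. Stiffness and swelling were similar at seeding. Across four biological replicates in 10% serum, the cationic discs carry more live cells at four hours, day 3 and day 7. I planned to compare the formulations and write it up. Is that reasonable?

Go ahead with the comparison you planned. Average the fields and discs within each biological replicate, then compare formulations at each time point, pairing those seeded together and allowing for multiple comparisons. Report the cationic-to-neutral density ratio with a confidence interval.

This kind of result can mislead when gels go from the mold to the culture plate with only a brief rinse. Unbound polymer or solvent probably remains and hinders attachment, while strong charge compensates. Neutral gels then look much worse than they need to. In that situation, you would dialyze the finished discs for several days and compare them with rinsed ones before crediting charge.

Your cured discs have already had two weeks in a large excess of water with daily changes, which amounts to that purification. Both formulations also received the same ethanol treatment, and their stiffness and swelling were similar afterward. You have no reason to add another purification experiment.

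Use the four-hour counts to describe attachment and the later counts to describe colonization, which includes growth. Include the soak in your methods, and state the conclusion for these cells in 10% serum.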